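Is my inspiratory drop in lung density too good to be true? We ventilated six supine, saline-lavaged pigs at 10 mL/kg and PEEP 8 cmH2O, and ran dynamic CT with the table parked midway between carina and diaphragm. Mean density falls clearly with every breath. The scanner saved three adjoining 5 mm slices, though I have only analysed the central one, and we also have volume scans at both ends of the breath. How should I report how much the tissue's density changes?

Best answer: The tissue's real fall is probably a little larger than yours.

Lung slides caudally through your plane on inspiration. Since injured lungs collapse at the bases, you might expect better-aerated tissue to arrive and inflate the fall. But only the neighbouring few millimetres matter, and at this level pig lung gets denser towards the hila, by about 3 HU/mm. Denser tissue arrives, so simple subtraction misses perhaps 5–15 HU.

Results from other labs are mixed, so check the direction in your own animals:

1. Use all three simultaneous slices recorded during ventilation. Breath holds permit extra recruitment and may change the gradient.
2. Remove large vessels and bronchi by the same rule in each slice, since even small inclusions shift the mean.
3. Regress inspiratory mean density on slice position. The slope is g, positive if density rises cranially. Its sign decides which way you are biased.
4. Deformably register the expiratory volume to the inspiratory one, inspect the alignment, and find the slice's mean caudal displacement, d. Check ventral-to-dorsal bands separately, because the middle third moves most after lavage. Repeat for any other PEEP you use.
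5. With changes defined as inspiration minus expiration, calculate tissue change = observed change − g × d. For illustration, −100 HU with g = 3 HU/mm and d = 3 mm becomes −109 HU.
6. The correction has not been directly validated, so compare it with the gap between tracked-tissue and fixed-plane changes in your volume scans.

Until then, call your fall a fixed-plane measurement that is probably conservative, and treat any small inspiratory rise in density as a possible artefact. Don't substitute the difference between your slice and the whole lung for this correction, since that can also reflect regional differences and breath-hold effects.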